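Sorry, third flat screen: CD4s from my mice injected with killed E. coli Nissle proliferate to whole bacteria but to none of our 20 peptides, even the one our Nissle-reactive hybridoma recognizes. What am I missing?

Most likely, priming with whole bacteria leaves cells specific for any one peptide too rare for a proliferation assay. A hybridoma proves that a clone exists, but it needn't be common.

1. For rare responders, reverse the screen. Expand them by immunizing subcutaneously with small peptide pools (100 µg each, 25 µg LPS, incomplete Freund's), giving the hybridoma's peptide alone as a positive control. At day 12, run IFN-gamma and IL-17 ELISpots with 500,000 CD4s per well plus presenting cells. Recall with peptides and separately with killed Nissle to test natural processing. Both should exceed adjuvant-only controls.
2. The whole-bacteria response could be bystander activation from LPS, hiding poor priming. Suspect this if naive CD4s respond too, or MHC II blockade does little.
3. The peptide stock or presenting cells could be wrong. Test both overnight with your hybridoma, and do this first because it's quickest.

Confirm hits singly, then in colonized mice, since Nissle may not prime those cells itself. If only the control passes, expand a line on Nissle for ten days and screen bacterial fractions.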